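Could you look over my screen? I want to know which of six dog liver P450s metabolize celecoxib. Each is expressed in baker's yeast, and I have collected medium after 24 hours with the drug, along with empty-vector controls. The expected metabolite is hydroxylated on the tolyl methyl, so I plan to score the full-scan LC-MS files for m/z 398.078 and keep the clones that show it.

Extract the carboxylic acid at m/z 412.057 and the aldehyde at 396.062 as well. Over a day, your primary alcohol could oxidize until none is detectable. Yeast reductases may not protect it, because acid formation is effectively irreversible. I cannot predict which product will dominate for celecoxib, so keep both alcohol and acid as candidates. Acid above empty-vector background, confirmed by fragmentation or a standard, supports the initial hydroxylation. Before dropping a blank clone, test its microsomes, since either assay can miss activity that the other reveals.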